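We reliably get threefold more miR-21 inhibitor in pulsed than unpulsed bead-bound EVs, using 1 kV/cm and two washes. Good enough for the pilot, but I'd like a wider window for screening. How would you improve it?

I would lower the unpulsed background first, since inhibitor adsorbed to the beads probably sets your floor and pulls the ratio towards one. Threefold is a sound starting point, so keep the current protocol as the reference and try these in order:

1. Block the EV-beads with 25 µg/mL poly(A) RNA for 5 minutes before adding inhibitor, and leave it in. Inhibitors may adsorb differently from duplex mimics, so confirm that the unpulsed signal falls, and check compatibility if your assay uses poly(A) tailing. Alternatively, block with 0.1% BSA and 0.1 mg/mL tRNA, and use fewer beads. Run beads without EVs, pulsed and unpulsed, though they overestimate adsorption.
2. Compare 1, 1.5 and 3 kV/cm, since higher fields may load more, then one versus three pulses at the best field. Use short pulses and test buffer alone for arcing. Keep the pulsed EV-free control, because aggregates can look like improved loading.
3. Move to a fresh tube before lysis. Extra washes tend to cost EVs, so try 300 to 500 mM NaCl in one existing wash, checking an endogenous marker such as miR-16 for EV loss.
4. Titrate the inhibitor to a half and a quarter of the current concentration, since background may fall faster than loading.
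5. Try a nuclease step after 30 minutes of recovery, but test it on free inhibitor first. LNA, 2′-O-methyl and phosphorothioate chemistries often resist digestion.

If background stays high, load in suspension without carrier, clean up by size exclusion and capture afterwards.

Choose the winner by variability as well as fold change. Run at least eight pulsed and eight unpulsed replicates and aim for a Z′ above 0.5. If your present conditions already reach that, start screening.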